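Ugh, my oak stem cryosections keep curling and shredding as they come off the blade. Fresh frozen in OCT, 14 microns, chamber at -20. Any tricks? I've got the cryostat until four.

Try tape first, since it holds hard wood and soft bark together through the cut. Press cryofilm or ordinary clear packing tape, chilled in the chamber, onto the trimmed face, cut slowly, and lift the section off on it. Packing tape is fine for a look at anatomy, but can fluoresce and may not survive solvents.

If you need sections directly on slides, work through these, taking a few cuts after each:

1. Move to a fresh blade, preferably one for hard tissue, and tighten every clamp. Oak dulls edges quickly, so trim on one stretch and collect on another.
2. Go up to 20 to 25 microns with a slow, even stroke. Thicker sections curl less and hold together around the big vessels.
3. Clean the anti-roll plate and set it parallel to the edge, barely projecting beyond it. Or catch the leading OCT with a cold brush and guide it down.
4. Adjust the temperature to the damage. If the wood splinters or chatters, warm to about -15. If the bark smears or the OCT wrinkles, cool to -25. Give the block ten minutes to settle.
5. If the stem pulls away from the OCT, remount a piece 3 to 5 mm long, halved or quartered if thick. Blot it dry and leave a generous OCT border.

If it's still shredding after half an hour, use the remaining time to prepare better blocks. Provided your assay tolerates fixation, vacuum infiltrate short pieces with 4% paraformaldehyde and leave them overnight in the cold. Take them through 10, 20 and 30% sucrose, then equal parts 30% sucrose and OCT overnight, and freeze quickly in fresh OCT. If the tissue must stay unfixed, order Kawamoto cryofilm. For anatomy alone, a sliding microtome on wet, unfrozen stem is usually easier.

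Practice on a spare piece until the settings work, so your best samples get the fresh edge.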